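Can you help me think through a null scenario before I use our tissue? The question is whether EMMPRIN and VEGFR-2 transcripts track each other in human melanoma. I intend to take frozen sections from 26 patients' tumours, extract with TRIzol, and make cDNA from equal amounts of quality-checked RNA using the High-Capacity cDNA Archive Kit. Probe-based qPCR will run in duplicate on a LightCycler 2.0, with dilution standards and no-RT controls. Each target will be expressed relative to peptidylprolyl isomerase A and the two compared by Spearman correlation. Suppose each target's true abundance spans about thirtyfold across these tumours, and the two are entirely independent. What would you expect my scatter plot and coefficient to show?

I notice first that both axes share a denominator, so reference variation unrelated to the targets will move points along the diagonal. A thirtyfold span is about five cycles, implying a standard deviation of roughly 1.2 to 1.4 cycles across 26 tumours. If peptidylprolyl isomerase A varies independently by half a cycle, the induced correlation is its variance divided by the total, roughly 0.25 over 1.9, or 0.13. To reach about 0.4, it would need a standard deviation of a full cycle, meaning roughly a fifteenfold span. That is possible, but more than I expect from this transcript with equal inputs of good RNA.

Next I consider that reference normalisation was developed for clean RNA and assumes that losses affect all transcripts alike. Pigmented melanomas may strain that assumption, because melanin can survive TRIzol extraction and inhibit reverse transcription and PCR. Clean standards and no-RT controls would not reveal it. Still, inhibition shared by all three assays cancels in the ratios. To manufacture a convincing correlation, it must shift both targets relative to the reference by about twofold as a standard deviation across the series. Inhibition that severe would usually also show as markedly late reference curves or brown extracts. I would inspect the raw reference cycles and check that dark samples dilute as expected, cleaning up any that fail.

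I therefore expect a broad, essentially shapeless cloud on logarithmic axes, spanning thirtyfold or slightly more each way, with a Spearman coefficient near zero and perhaps a small positive bias of about 0.1. Sampling noise is larger, with a standard deviation of about 0.2, so values from roughly −0.3 to +0.5 could occur in a single series. Most likely yours would fall short of the significance threshold of about 0.39, and I would not expect the procedure to create a strong correlation.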